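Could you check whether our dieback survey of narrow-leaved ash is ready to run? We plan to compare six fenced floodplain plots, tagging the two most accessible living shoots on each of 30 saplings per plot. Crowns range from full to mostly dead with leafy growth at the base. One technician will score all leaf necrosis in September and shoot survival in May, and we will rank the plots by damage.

Disagreement between scorers is the usual objection, but your single technician takes care of that. I am more concerned that the condition of a tree decides which part of it you measure. When groups are sampled from different parts, a difference between the parts gets reported as a difference between the groups. This happens with strips that separate blood: protein recovery is highest beside the red cells, for unknown reasons, so identical blood gives different values depending on where you cut.

Your accessible shoots will be branch tips on full crowns, but often collar sprouts on ruined ones. If those sprouts stay healthier, your worst plots could rank among the best.

In common ash, very vigorous shoots with more than 20 leaves, mostly collar sprouts, can show much less necrosis and spring mortality than ordinary shoots. The evidence is thin and the cause unknown, so for your species this is a suspicion to test.

Amend the plan before you start. Tag the terminal shoots of two reachable branches per sapling, and tag sprouts as a separate class. Record origin, leaf count and crown dieback for each. Then plot necrosis and mortality against leaf count and origin within plots, which should show whether sprouts differ and whether 20 leaves is a useful cutoff. Rank the plots on ordinary shoots, and report alongside how many saplings had none left to tag.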